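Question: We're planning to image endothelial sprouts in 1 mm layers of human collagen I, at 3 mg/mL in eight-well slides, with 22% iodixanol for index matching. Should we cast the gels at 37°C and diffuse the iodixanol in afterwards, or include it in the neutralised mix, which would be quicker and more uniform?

Best answer: Your options differ in whether a very concentrated accessory ingredient is around while the material is forming. Chemical effects too faint to notice in a dilute solution can take over in a strong one. Microbiologists meet this with concentrated phosphate buffer, which can seem harmless alone but sharply worsen growth inhibition by organic acids, possibly through ionic strength.

Likewise, iodixanol's reputation for being gentle on cells says nothing about collagen trying to build fibrils. The quick route could cost you a slide of cells in a matrix that never sets.

Cast first. With bovine collagen, 3% iodixanol is enough to block gelation, reversibly, and you want seven times that. I'd suspect human collagen of behaving similarly, although that isn't established. Incubate without iodixanol for 30–60 minutes, overlay with it in isotonic medium, and replace the overlay two or three times, allowing around an hour to equilibrate. Its effect on existing fibrils is unmeasured, so tilt-test both routes without cells beside an untreated gel. If the soaked gel survives your imaging period, go on to check viability and spreading.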